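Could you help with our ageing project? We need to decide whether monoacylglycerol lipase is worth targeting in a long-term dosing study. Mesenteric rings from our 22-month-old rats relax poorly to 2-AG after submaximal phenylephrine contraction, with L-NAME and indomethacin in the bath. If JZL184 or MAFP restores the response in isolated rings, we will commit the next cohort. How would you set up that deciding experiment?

The usual choice is 1–10 µM inhibitor to guarantee blockade, but that much can relax these arteries directly, giving you a false rescue. Extra phenylephrine won't remove the confound.

Instead, preincubate for 40 minutes with 300 nM JZL184 or 30 nM MAFP, letting covalent inhibition accumulate. The exact ceiling is uncertain, so first run inhibitor without 2-AG beside vehicle in contracted rings from your old rats, for a full curve's duration. Reduce the concentration if it costs tone. Commit the cohort only on enhancement seen at a concentration that passes this test.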